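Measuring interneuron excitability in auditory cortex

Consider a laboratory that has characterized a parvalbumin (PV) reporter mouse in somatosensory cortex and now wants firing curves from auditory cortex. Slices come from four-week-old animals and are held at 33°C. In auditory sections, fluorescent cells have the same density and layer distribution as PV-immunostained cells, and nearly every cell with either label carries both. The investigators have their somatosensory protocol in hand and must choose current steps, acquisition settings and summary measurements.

Moving a reporter to a new region causes trouble when the transgene selects a different population there. Unusually sparse or displaced labeling is the warning. Thus G42, a marker of fast-spiking neocortical cells, labels a small, deep population of high-resistance, adapting neurons in piriform cortex. In the present case, density, position and marker expression all agree with the local PV population. The ordinary fast-spiking protocol is appropriate, without a second mouse line or a classification exercise.

Begin by obtaining a stable whole-cell recording. Note the resting potential, compensate pipette capacitance and balance the bridge. These adjustments matter because the cells need large currents and produce brief spikes. Sample at about 50 kHz, which places some twenty points across a 0.4 ms half-width.

Next, measure passive properties. The required current equals the desired deflection divided by input resistance. For a cell near 80 MΩ, a −50 pA pulse gives about −4 mV. Average several sweeps, calculate the actual resistance from the steady deflection, and fit an exponential to the onset to obtain the time constant.

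Then deliver depolarizing pulses of fixed duration, such as 500 ms, in 50 pA increments. Firing commonly starts at several hundred picoamperes. Repeat the last interval with finer increments to locate rheobase, and continue upward until the rate levels off or spikes begin to fail.

For each cell, plot firing rate against current. Measure spike width halfway between threshold and peak, and express adaptation as the last interspike interval divided by the first. Half-widths around 0.4 ms, maximum rates around 200 Hz and ratios a little above one are reasonable expectations, although age and temperature shift them.

Finally, exclude recordings with unstable access or drifting baselines, and summarize the remainder by cell and by animal. The results can be reported as properties of auditory cortical PV interneurons.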